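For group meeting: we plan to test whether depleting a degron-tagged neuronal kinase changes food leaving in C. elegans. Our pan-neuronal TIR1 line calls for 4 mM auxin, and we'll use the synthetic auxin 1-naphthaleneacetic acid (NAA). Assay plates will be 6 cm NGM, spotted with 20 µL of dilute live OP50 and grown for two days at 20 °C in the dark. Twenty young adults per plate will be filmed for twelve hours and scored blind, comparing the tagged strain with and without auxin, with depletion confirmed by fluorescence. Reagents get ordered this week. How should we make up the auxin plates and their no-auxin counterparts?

We could simply add NAA to cooled NGM, add vehicle to the other half and seed both, so let's see whether anything besides the kinase would then differ. Solvent comes first, because ethanol can affect locomotion and feed bacteria. Ordering the water-soluble potassium salt removes that concern and avoids adding free acid to the agar. Light during twelve hours of filming hardly worries us either, since NAA is considerably more photostable than natural auxin.

The lawn is harder to dismiss. We would be asking a dilute OP50 inoculum to grow for two days on 4 mM of an aromatic weak acid, and millimolar auxins can slow bacterial growth. For most depletion experiments a somewhat thinner lawn wouldn't matter, but worms leave food more readily as it runs down, and we have twenty adults grazing one small patch for twelve hours. We could see more leaving on auxin, score it blind, confirm excellent depletion and still be measuring the food supply. We don't know that NAA will thin these lawns, but the risk bears directly on our readout.

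Spotting equal amounts of already grown bacteria would fix the starting difference, though the control lawns could still pull ahead during filming. Leaving out peptone largely prevents that while keeping the food alive. That leaves NAA acting on the worms themselves, which matched plates cannot exclude and which our single-strain comparison would attribute to the kinase.

So we'll order potassium NAA and split one batch of peptone-free NGM after cooling to about 55 °C, adding aqueous NAA to 4 mM in one half and 4 mM potassium chloride to the other. Instead of growing lawns in place, we'll spot both with 20 µL of the same washed, concentrated OP50 suspension, dense enough to outlast filming, and dry them equally just before use. Our one added control will be the untagged TIR1 line on both plate types. With that, we can be fairly confident that a tag-dependent difference reflects depletion.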